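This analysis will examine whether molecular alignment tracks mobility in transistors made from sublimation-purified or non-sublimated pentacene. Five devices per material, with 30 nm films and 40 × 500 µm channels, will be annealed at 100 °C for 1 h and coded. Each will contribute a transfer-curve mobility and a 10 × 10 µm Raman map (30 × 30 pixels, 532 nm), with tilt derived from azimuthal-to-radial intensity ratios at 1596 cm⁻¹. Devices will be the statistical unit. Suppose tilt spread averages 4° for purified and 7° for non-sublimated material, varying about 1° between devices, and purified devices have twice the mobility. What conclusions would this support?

Let's start with what we have per device: one mobility and one tilt spread. The 900 pixels describe that device's patch, so we correctly count five against five. A 3° difference with about 1° of scatter gives a standard error of roughly 0.6°, making the gap nearly five standard errors.

Now, our patch covers only 0.5% of the channel. Could we just be seeing where we happened to map? If patches varied wildly within a channel, that variation would appear in the scatter between devices, because each contributes a separately placed patch. The observed 1° already includes it. To manufacture 3°, we would need a systematic placement difference, such as mapping near the contacts for one material and mid-channel for the other. With coded devices, that is unlikely.

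Next we ask what else purification changes. Removing impurities can reduce charge traps and alter grain size or contact resistance as well as improve alignment. Any of those could plausibly contribute much of a twofold mobility change. Raman also samples the whole 30 nm film, whereas current runs mainly in the first few molecular layers at the dielectric. These points limit an explanation of the mechanism, but they leave intact the question we asked, which is whether alignment tracks mobility.

So we can conclude that, under this fabrication and annealing procedure, purified pentacene gives more uniform molecular tilt at the optical resolution of the maps, and that this accompanies about twice the mobility. Alignment does track mobility across the two materials, consistent with better order helping transport. We should plot all ten devices labelled by material, since a pooled correlation will mostly reflect the two groups. We can't yet say that alignment causes the gain or predicts mobility within one material; testing that would mean varying alignment at fixed purity.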